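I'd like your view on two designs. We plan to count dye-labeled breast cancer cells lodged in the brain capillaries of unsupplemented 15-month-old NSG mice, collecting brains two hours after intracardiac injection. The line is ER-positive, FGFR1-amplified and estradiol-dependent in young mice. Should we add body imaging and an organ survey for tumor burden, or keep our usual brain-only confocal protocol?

Moving a line into a different host always makes me question its stated requirements, because they may hold only where they were measured. Old mice can indeed let cells like yours form metastases in brain and body without estradiol, even after ovariectomy. That unexplained growth can end a long brain study prematurely.

To do so, however, it needs weeks to months of cell division, and your experiment ends at two hours. These mice might well develop systemic disease if kept, but no metastasis can grow in that interval, and what the cells would have done later cannot alter how many have lodged. A survey of tumor burden would add nothing to your count. Keep the usual brain-only protocol.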